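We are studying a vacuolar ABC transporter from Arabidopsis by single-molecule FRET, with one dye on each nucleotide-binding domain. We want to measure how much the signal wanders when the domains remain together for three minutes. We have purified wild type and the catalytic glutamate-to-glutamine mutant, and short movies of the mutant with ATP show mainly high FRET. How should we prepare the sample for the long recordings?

Start from how a trace arises. Each active molecule alternates between closed periods of mean length τ_closed and open periods of mean length τ_open. A histogram, like a structure, reflects abundance:

Closed occupancy = τ_closed/(τ_closed + τ_open).

Your experiment instead depends on persistence. For a single exit rate, the fraction remaining closed throughout time t is exp(−t/τ_closed). A molecule spending 30 seconds closed and 10 open is 75% closed, yet only about one closure in 400 lasts three minutes.

Does the mutation help? Wild type hydrolyzes ATP and then reopens, so τ_closed ≈ 1/k_hydrolysis + 1/k_reopening. The mutant escapes by reversing closure, so τ_closed ≈ 1/k_reverse. With fast hydrolysis and similar opening rates, these are nearly equal. Thus bovine MRP1 reopens after about half a minute with or without the mutation, whereas mutant TmrAB holds for tens of minutes. Vanadate offers another trap, but leaves some transporters mostly open. You must therefore test both.

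1. Prepare mutant, wild type with 1 mM orthovanadate, and untrapped wild type, all with 5 mM Mg-ATP and saturating substrate. Vanadate needs active enzyme because it traps ADP after hydrolysis. These MRP1 settings may need adjusting.
2. Preincubate until the high-FRET fraction plateaus in fresh fields, and keep the ligands present.
3. Record for longer than the untrapped dwell, trying 300 ms frames at low power. Reduce exposure further to cover three minutes, remembering that brief openings may be missed.
4. Report molecules that never close and exclude them from kinetics. Measure occupancy and closed dwells in each sample.
5. Obtain k_bleach from irreversible signal loss only. Opening and bleaching compete to end a dwell, so their rates add, giving 1/τ_closed = 1/τ_observed − k_bleach.
6. Accept a trap only if it supplies enough closed molecules and clearly outlasts untrapped wild type. Keeping half closed for 180 seconds requires τ_closed ≥ 180/ln 2, or about 260 seconds. If neither qualifies, analyze only the closed segments.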